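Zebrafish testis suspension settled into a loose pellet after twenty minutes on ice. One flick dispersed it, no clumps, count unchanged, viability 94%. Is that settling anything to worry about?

No, that's normal. Cells are denser than the medium and will form a loose pellet in a small tube within twenty minutes. A pellet that disperses with one flick, with no clumps, an unchanged count and 94% viability, means the suspension is in good shape, so carry on.

The only practical consequence is that the concentration becomes uneven as the tube stands:

- Mix gently just before each count, aliquot or needle loading, with a flick or a few slow pipette strokes.
- If you're injecting, load small volumes and reload every few minutes, because cells settle in the needle too.
- Keep the tube on ice and aim to use it within a few hours.

There's no need to refilter or spin it again, which would only lose cells.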